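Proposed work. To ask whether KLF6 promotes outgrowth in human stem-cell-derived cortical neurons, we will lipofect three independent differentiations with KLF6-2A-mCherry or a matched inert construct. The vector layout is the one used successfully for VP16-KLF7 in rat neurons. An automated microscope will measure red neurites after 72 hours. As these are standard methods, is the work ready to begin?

Reviewer's response. The labelling scheme changes the gene under study, and its credentials belong to another protein. Kinship is an unreliable guide to whether such changes preserve function. If the reporter linkage blunts KLF6 here, you might report a species difference that really comes from the vector.

In rat cortical neurons, this layout serves VP16-KLF7 but can cost KLF6 most of its growth effect. With the mechanism unknown, I can only suspect the same in human cells.

Before starting, make untagged KLF6 the primary test. Co-transfect four parts of it, or of the inert control, with one part separate EGFP plasmid, keeping total DNA equal, and verify co-expression by immunostaining. If you want the linked version for later work, run it alongside. Provided that untagged KLF6 increases length, calculate (linked − control)/(untagged − control) from the means, and adopt the linked construct only if the value is near one.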